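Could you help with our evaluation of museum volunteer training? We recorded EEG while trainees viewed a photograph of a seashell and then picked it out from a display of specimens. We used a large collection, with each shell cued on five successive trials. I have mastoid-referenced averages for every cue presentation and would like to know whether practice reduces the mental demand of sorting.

Ordinarily you would score the late positive component, but photographs can evoke a negative slow wave whose decline raises voltage, falsely suggesting greater demand.

First pool presentations, plot Fz, Cz and Pz, and map 475–700 ms. If the wave is negative and frontocentral, use its signed mean at Cz, reading a positive later-minus-first difference as shrinkage. Keep the N2 (200–250 ms) and N400 (350–450 ms) as separate measures. The link to demand is tentative, so check that sorting improves too.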